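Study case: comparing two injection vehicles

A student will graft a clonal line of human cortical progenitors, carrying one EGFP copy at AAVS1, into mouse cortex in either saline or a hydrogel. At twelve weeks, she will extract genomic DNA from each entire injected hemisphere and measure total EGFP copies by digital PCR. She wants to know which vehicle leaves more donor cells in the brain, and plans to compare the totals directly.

1. What would a hasty verdict get wrong? It would reject her totals for omitting nonfluorescent neurons, which her assay includes.

2. When are those neurons missed? They are missed when fluorescence selects cells, as in targeted patching. Some neurons in these grafts show little or no EGFP, according to descriptive, uncounted histology.

3. How should she proceed? She measures genomic DNA, which remains whether expression is silenced, mosaic or fading. She should calculate EGFP copies per hemisphere and compare saline with hydrogel as planned, using mice as replicates.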